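Can something already fixed still change size? Apparently so. I've been reading that formaldehyde-fixed nuclei, moved abruptly into acid for super-resolution DNA imaging, can lose around two fifths of their volume. The cause is unknown, but distances come out short and densities high. I take from this that every bath counts, including those after the first fixative.

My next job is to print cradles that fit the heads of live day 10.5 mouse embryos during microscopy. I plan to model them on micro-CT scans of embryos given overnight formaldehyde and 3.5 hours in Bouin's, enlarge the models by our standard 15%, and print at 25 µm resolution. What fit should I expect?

I'd be taking living dimensions from a single chemical preparation. If its solutions draw soft tissue inward, the instrument will faithfully record the smaller object. My heads are the nuclei and Bouin's is the second bath, though the mechanisms needn't match: here it is probably dehydration. I expect cradles that pinch, perhaps 15% too narrow.

This schedule can take 26–27% off linear head size, well past the 10–20% I'd have guessed. I'll provisionally divide scanned lengths by 0.735, an enlargement of about 36%. Other labs' results are mixed, so before printing I'll photograph some embryos submerged, fresh and again after processing, and work out my own factor.

Enlarging won't repair a warped outline, so I'll also try overnight 4% formaldehyde with 5% glutaraldehyde. Mixtures of those two lose only about 2–8%, but heads can still deform when scanned in air. I'll model the cradles on whichever preparation best matches the fresh outlines.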